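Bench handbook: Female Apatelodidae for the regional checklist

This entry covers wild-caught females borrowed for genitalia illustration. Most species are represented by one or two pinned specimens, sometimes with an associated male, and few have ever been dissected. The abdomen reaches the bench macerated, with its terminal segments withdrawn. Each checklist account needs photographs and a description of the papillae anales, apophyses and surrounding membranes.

1. Photograph any loose setae on the male's valve bases or in his storage fluid, as your reference. Use separate tools and dishes for each sex to exclude contamination.
2. **Photograph the female while she is still retracted, before any brushing or flushing.** Take submerged, focus-stacked dorsal and ventral views. In the family Mimallonidae, pouches beside the papillae can hold setae apparently received from males, and extension alone can expel most of them. Evidence is slight even there, so this is a precaution.
3. Note each pouch's fullness by the animal's left and right, since unequal filling mimics asymmetry.
4. Extend slowly with rearward brush strokes. Save anything released in one labeled microvial per side, because it easily passes for dirt.
5. Repeat the photographs to reveal the anatomy and any losses. Publish both states if they differ.
6. Compare the setae with both sexes' in length, thickness and shape, and check for sockets suggesting local growth. Resemblance to the male's only suggests transfer.
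7. Clean and stain last. Store in glycerol with the saved contents for later checking.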